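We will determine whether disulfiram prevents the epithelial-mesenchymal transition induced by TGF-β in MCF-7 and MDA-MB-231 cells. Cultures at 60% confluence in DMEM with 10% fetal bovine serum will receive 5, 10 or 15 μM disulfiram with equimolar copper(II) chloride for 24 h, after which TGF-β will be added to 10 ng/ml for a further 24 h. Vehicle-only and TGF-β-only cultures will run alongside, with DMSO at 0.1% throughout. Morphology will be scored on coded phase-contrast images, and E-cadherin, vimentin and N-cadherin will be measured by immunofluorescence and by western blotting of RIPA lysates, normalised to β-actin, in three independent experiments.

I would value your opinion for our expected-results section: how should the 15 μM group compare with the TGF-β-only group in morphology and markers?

Let's follow the disulfiram first. With equimolar copper in the medium, it forms copper diethyldithiocarbamate, a lipophilic complex that enters cells and disrupts protein turnover. This combination typically kills breast cancer cells at roughly a few tenths of a micromolar to low micromolar concentrations. Serum and cell density give some protection, but we would need around tenfold or more to be comfortable at 15 μM.

Now we follow the cells. They spend 24 hours in that mixture before TGF-β arrives, so most will probably be dying already. Detached cells disappear during washing, leaving us to stain and lyse a damaged remnant. Cadherins and vimentin can be cleaved during death, and normalising to actin corrects neither that nor selective survival. Lower mesenchymal markers could therefore mimic a blocked transition.

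So we should expect the 15 μM group to show extensive rounding, detachment and death, with low protein yield and uninterpretable markers, while TGF-β-only cultures remain attached. Preserved epithelial sheets with restored E-cadherin are unlikely. We should first titrate 48-hour viability in each line, starting around 10 nM, with copper-only and disulfiram-only controls, then test the transition at doses retaining about 90% viability.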